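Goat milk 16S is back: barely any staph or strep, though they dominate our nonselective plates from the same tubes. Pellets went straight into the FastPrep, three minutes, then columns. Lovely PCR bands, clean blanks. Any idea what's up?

My best bet is incomplete lysis. Even hard beating can under-recover staph and strep from raw milk, probably because their walls need weakening with enzymes first. Good bands only show that something amplified. The benefit varies between labs, so test it on your milk.

1. The cocci may be surviving. Large beads miss them, and fat and casein cushion the impact. Wash pellets in PBS, with EDTA to clear casein, then digest for 30 minutes at 37 °C with lysozyme (20 mg/mL), lysostaphin (20 µg/mL) and mutanolysin (250 U/mL). Add proteinase K (10 µL at 12.5 mg/mL per 450 µL) for 30 minutes at 55 °C. Follow with 0.1 mm zirconia beads for three 60-second bursts at 6 m/s, icing between. Harder isn't necessarily more accurate, so also try 10 seconds at 4 m/s on a whole-cell mock containing staph, strep, Gram-negatives and Corynebacterium, and keep whichever setting best matches its known composition.
2. The plates may exaggerate them. Both grow readily, whereas 16S also counts dead and fastidious cells. Low colony counts would favour this, and nothing would need fixing.
3. Other reads may be hiding them. Filter out goat and chloroplast sequences, and check for Staphylococcaceae or Streptococcaceae unassigned at genus level.

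Check the reads first, since that's free. Then split three or four milks, plus one spiked with counted cells of your own isolates, and extract with and without enzymes, including blanks. Compare by genus-specific qPCR or resequencing. A clear rise with enzymes means re-extracting the whole set, while good spike recovery either way points to plate bias. If recovery stays poor, extract the cream too, as it can carry off bacteria.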